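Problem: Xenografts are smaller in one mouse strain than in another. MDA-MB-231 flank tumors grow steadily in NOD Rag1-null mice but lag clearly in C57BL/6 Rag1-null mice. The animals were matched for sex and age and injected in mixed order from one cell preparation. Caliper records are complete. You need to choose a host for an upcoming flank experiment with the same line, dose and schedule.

Choose NOD and proceed. Document the choice by comparing log volumes at the planned day and reporting the strain ratio with its confidence interval. A comparison at one site misleads when a null is taken to mean that the host is irrelevant, or when the result is applied to another site. Those situations call for both flank and fat pad groups, because either location can hide a host effect. Here the difference is already visible at the site you will use, so this decision requires no fat pad group.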